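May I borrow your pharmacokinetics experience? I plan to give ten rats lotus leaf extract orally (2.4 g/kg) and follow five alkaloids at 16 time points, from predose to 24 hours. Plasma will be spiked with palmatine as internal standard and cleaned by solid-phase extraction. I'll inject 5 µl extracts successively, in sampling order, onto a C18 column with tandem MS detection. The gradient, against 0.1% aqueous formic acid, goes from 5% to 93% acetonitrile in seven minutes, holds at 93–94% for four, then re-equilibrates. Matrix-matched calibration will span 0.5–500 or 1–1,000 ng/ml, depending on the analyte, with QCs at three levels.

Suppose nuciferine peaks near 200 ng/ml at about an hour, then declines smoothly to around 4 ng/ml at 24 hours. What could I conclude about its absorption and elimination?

Your 24-hour value is the most vulnerable, because basic alkaloids can linger in an injector or column. However, a rough carryover of 0.1–1% would add only 0.2–2 ng/ml immediately after the peak, where concentrations are still high. In sampling order, the last sample follows one of perhaps 10–20 ng/ml, so it gains at most about 0.2 ng/ml. Creating the whole tail would take 20–40% carryover, which is implausible, especially with four minutes of strong organic wash. Your 4 ng/ml is also four to eight times the lowest calibrator.

Blood supply is the other limit. Sixteen draws of roughly 0.15 ml remove 2.4 ml from about 16 ml in a 250 g rat. That warrants small draws and fluid replacement, but the resulting dilution cannot explain a fiftyfold decline.

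You could conclude that nuciferine is absorbed rapidly from this extract, peaking near 200 ng/ml at about an hour, and is largely gone from plasma within a day. The fall represents about 5.6 halvings in 23 hours, or roughly four hours each on average. Fit the late points for the terminal half-life, which may be longer. Without intravenous data, that half-life is apparent, clearance is only CL/F, and absolute bioavailability remains unknown.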